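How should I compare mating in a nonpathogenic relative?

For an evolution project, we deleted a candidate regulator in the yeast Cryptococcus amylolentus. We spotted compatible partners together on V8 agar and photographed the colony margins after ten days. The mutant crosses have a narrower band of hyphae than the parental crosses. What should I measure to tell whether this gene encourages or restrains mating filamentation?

A band of hyphae is the accumulated result of when cells began responding, how long they continued, and how far filaments grew from a crowded spot. Its width can therefore hide an early start. In C. neoformans, losing a repressor can produce filaments by around 8 hours but a weaker fringe later. That evidence is largely qualitative and other labs' results are mixed, so test whether it carries over to your species.

Coat slides with thin V8 agar, add equally mixed partners at matched counts, and tilt to spread. Choose a dilution that separates interior cells while allowing wild-type filamentation. Keep the films moist, match temperature and lighting, and include ordinary spots and unmixed parents.

Pilot the timing, since the C. neoformans schedule of roughly 8, 18 and 44 hours may not transfer. Begin when wild type has hardly any filaments. At 100–200×, divide interior filaments by microcolonies, recording edges separately.

An earlier start with higher counts points to repression, whatever the final band looks like. A delayed start with lower counts supports promotion. Confirm with overexpression and early pheromone measurements.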